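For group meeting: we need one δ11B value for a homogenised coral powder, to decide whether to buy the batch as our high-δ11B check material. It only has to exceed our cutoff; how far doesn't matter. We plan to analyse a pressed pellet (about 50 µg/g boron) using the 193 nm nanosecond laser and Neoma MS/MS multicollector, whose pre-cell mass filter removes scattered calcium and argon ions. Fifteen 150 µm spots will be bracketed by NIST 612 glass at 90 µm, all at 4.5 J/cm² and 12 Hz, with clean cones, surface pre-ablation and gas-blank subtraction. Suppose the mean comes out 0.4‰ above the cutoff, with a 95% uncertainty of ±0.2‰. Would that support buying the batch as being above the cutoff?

On its face, 0.4‰ above with ±0.2‰ clears the cutoff, and you only need to know which side you're on. But if that interval comes from the fifteen spots and their brackets, it mostly describes repeatability. A shared upward bias of just 0.2‰ would remove the clearance, so let's see whether anything could supply one.

The obvious candidate is scattered calcium and argon raising the baseline around boron, and your mass filter deals with that. Pre-ablation handles surface contamination, while clean cones and gas blanks address background. Fifteen spots on homogenised powder should average out small-scale variation too.

That leaves the assumption behind bracketing, which is that glass and pellet experience the same isotope fractionation. The fluence and repetition rate match, but 150 µm against 90 µm means about 2.8 times the area on the coral. Is that balancing the boron signals? No, NIST 612 has roughly 35 µg/g against your 50, so you'd get about four times the boron at equal ablated mass per area. A pressed powder may well ablate faster than glass, too.

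So the plasma probably receives substantially more material from the sample, and it's calcium carbonate instead of silicate. Changing the load can change plasma conditions and ion extraction, and boron is sensitive to that because its isotopes differ in mass by ten percent. The filter sits downstream, so it can't undo fractionation that has already happened, and a gas blank can't reveal it. I can't tell you the size or sign on your instrument, but several tenths of a per mil is plausible, and nothing in this plan bounds it. More spots would only tighten the interval around the same offset.

If you were many per mil clear, I wouldn't mind. At 0.4‰, the powder could really be below the cutoff, so that result alone wouldn't support buying it. I'd bracket it against a carbonate pellet with an independently established solution δ11B value, prepared the same way and ablated at the same spot size and settings. Then buy the batch only if the lower confidence limit, including that reference's uncertainty, still clears the cutoff.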